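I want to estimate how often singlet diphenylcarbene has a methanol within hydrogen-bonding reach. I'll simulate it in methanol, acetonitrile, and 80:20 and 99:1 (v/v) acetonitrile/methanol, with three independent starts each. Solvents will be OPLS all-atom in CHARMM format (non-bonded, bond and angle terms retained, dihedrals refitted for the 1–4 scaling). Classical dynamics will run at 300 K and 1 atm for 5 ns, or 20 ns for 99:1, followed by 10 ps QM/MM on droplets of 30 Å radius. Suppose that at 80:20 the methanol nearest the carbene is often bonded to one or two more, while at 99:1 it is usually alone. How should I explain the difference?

The two mixtures offer very different supplies of partners. At 80:20, methanol is roughly 5 M, or one molecule in four. At 99:1 it is roughly 0.25 M, or one in eighty. With about a dozen neighbours, random mixing alone gives each methanol around three methanol neighbours in the first mixture and 0.15 in the second.

A converted force field could exaggerate clustering or cause demixing. However, association is governed mainly by charges and Lennard-Jones terms, which are retained, while the refitted dihedrals chiefly affect internal rotation. Any difference in combining rules should be small for these atoms. An artefact would need to rival a twentyfold concentration change, worth roughly 1.8 kcal/mol in association free energy, which is implausible for this conversion. The 10 ps QM/MM segments will largely remember their starting solvent shells, so frequencies should come from the classical runs, which span many exchanges.

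The difference is best explained by ordinary concentration-dependent self-association. At 80:20, methanol readily forms dimers and short chains, so the molecule nearest the carbene often brings partners. At 99:1, it seldom meets another methanol and mostly donates its hydrogen bond to acetonitrile, so it reaches the carbene as a monomer.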